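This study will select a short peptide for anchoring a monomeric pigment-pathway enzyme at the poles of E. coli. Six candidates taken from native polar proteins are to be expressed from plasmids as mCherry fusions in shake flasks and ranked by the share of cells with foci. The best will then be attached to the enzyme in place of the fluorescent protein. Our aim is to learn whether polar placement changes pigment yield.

The yield comparison is meaningful only if the anchor still works once mCherry is gone, so the mCherry ranking will not determine the choice. In liquid-grown E. coli, the plasmid-expressed peptide TlsN is polar with mCherry, and passes glycine and point-mutant controls, but is almost entirely diffuse with monomeric superfolder GFP (sfGFP). A similar anchor could leave our enzyme dispersed, and we might wrongly conclude that position has no effect on yield. How far this behavior extends to other peptides is unresolved, so all six will first be assessed as follows.

1. The primary endpoint will be the fraction of cells with polar foci when the candidate is fused to monomeric sfGFP with arginine at position 206. Selection rests on this value because the intended cargo is also a monomer.
2. Each candidate will be measured in parallel on sfGFP R206A and sfGFP N149Y. Both variants dimerize, and either restores polar localization to TlsN. The three constructs will share one linker, vector and induction protocol.
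3. Each full-length parent protein on monomeric sfGFP will serve as a positive control. Candidates will be scored only under culture conditions in which their parent localizes.
4. Differences will be attributed to dimerization only when immunoblots show intact fusions in similar amounts and all unfused tags are diffuse.
5. Enzyme activity will be assayed separately in the final fusion, since correct position does not demonstrate function. That fusion's location will also be confirmed before yields are interpreted.

Candidates that localize with both dimerizing variants but not with the monomer will be classified as sufficient when dimerized and withheld from direct fusion to the enzyme. The candidate that localizes best on monomeric sfGFP will advance to the yield experiment. If none localizes on that tag, we will redesign the anchor before measuring yield.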